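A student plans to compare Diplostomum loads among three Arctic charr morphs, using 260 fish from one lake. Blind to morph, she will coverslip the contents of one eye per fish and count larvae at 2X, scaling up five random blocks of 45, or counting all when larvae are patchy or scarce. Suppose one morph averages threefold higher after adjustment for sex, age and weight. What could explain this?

My first thought is whether one eye can stand for a whole fish. Cercariae penetrate the body and migrate to either eye, so the two counts will differ, especially in light infections. But I would expect that imbalance to be roughly random and unrelated to morph. To create a threefold difference from equal totals, one morph would need something like 75% of its larvae in the sampled eye while the others had 25%. That is implausible, and with perhaps 85 fish per morph, ordinary asymmetry largely averages out.

I also wonder about multiplying five blocks by nine. For an eye containing 180 larvae, she would count about 20, giving a rough sampling error of 20 to 25%. Random blocks make that estimate unbiased, though, and she counts everything in the patchy or sparse cases where it would perform worst. It will not manufacture a threefold gap.

I would therefore read this as a real difference in burden, most likely caused by habitat-related exposure. Diplostomum cercariae emerge from lymnaeid snails, mainly in shallow water, and are short-lived, so a morph living near snail beds should accumulate more than one living offshore or at depth. Diet would matter through where the fish feeds, since infection occurs by penetration. Differences in immune resistance or other aspects of susceptibility could also contribute, while sex, age and weight are unlikely explanations after adjustment. The counts alone cannot separate exposure from susceptibility, which would take habitat data or controlled exposure of morphs reared together.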